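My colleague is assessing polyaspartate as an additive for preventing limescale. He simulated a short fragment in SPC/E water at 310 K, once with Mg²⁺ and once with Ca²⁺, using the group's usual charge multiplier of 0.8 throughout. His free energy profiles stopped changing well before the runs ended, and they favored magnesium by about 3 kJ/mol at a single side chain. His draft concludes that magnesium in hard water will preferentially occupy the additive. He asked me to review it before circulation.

The same multiplier was used for both metals, and that alone could explain the result. Ca²⁺ retains more charge than Mg²⁺ when coordinated by oxygen, so 0.8 can weaken its carboxylate binding while treating magnesium acceptably. The resulting false preference is about as large as the one in the draft. Longer runs cannot remove it, so I recommend the following work.

1. Simulate each metal with acetate, starting at 0.80 for magnesium and 0.85 for calcium. Scale the acetate by the matching factor and keep each box neutral.

2. Use well-tempered metadynamics on the ion–carboxyl carbon distance and the water coordination number, since dehydration is slow. Set the switching radius to give six waters around bulk magnesium and seven around calcium.

3. From the reweighted bound and unbound populations and accessible unbound volume, calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). For charge z at low ionic strength I, use log₁₀γ ≈ −0.52z²√I.

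4. Count distances below 0.4 nm as bound, then vary that boundary, because experiments may include solvent-shared pairs.

5. Adjust each factor if it misses the experimental target, roughly −7 to −3.5 kJ/mol for magnesium and −7 to −2.5 for calcium. Confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively.

6. Rerun the fragment with those factors, and tabulate its selectivity beside acetate's. If its backbone is restrained, include a second conformation.

The draft should claim a preference only if it clearly exceeds the acetate baseline. The evidence for 0.85 is limited to an acetate fit, and differences of 1–2 kJ/mol remain unresolved. He should not subtract a fixed correction per side chain, because the error may not add across carboxylates. Titrating the actual polymer with each metal would provide an independent check.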